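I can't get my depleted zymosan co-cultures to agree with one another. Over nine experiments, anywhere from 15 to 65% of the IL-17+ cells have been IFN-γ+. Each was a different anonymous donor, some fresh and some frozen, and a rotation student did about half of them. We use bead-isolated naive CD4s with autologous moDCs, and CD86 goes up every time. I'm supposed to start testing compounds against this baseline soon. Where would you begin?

I'd begin with how long the DCs saw zymosan before T cells went in. Dectin-1-driven TGF-β activation takes many hours and restrains IFN-γ, so mixing same-day and two-day priming could explain that spread. If timing varied, compare 3 and 48 hours within donors, and check whether 20 ng/ml active TGF-β1 lowers the short arm's IFN-γ+ fraction.

Then look at naive purity, since a few contaminating memory cells can dominate the IL-17+ gate. Check CD45RA, CCR7 and CD45RO, and sort if purity is below about 98%.

Regate all nine experiments identically, excluding samples with under 200 IL-17+ events, then plot by priming time, fresh versus frozen and operator. Next, run three frozen donors twice each with 48 hours of priming. If each donor agrees with itself, the remaining spread is probably biological. Otherwise, standardise cell density, restimulation and zymosan mixing, since the particles settle quickly and CD86 can rise despite uneven dosing.

For the compounds, fix the priming time, bank cells from three or four reproducible, midrange donors and compare each treatment with its own same-plate vehicle control. Then your baselines needn't agree.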